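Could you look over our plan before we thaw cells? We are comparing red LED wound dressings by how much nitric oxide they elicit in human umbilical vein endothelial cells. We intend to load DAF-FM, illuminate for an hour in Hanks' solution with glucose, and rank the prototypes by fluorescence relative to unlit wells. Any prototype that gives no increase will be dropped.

Validate the cells' fuel before rejecting any dressing, because a working lamp can look inactive in the wrong buffer. Red light can raise this signal modestly with pyruvate, leave it unchanged without substrate, and lower it with succinate. That knowledge is confined to one retinal line, wavelength and probe, and glucose is untested as a replacement.

First, use one prototype to compare Dulbecco's phosphate-buffered saline containing 8 mM sodium pyruvate, the same saline alone, and the saline with your glucose concentration. Keep everything at 37°C with 5 µM DAF-FM diacetate, and give each condition foil-covered controls on that plate. Add scavenger controls for nitric oxide and lit wells containing only dye solution.

Next, follow fluorescence from the end of exposure for several hours. Tabulate 100 × (lit − unlit)/unlit by fuel and time, alongside raw readings, since weak baselines inflate ratios.

Finally, screen in pyruvate unless your endothelial pilot supports another choice, matching irradiance and dose across prototypes. Size the screen from that buffer's effect. The ranking will not establish performance in wounds.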